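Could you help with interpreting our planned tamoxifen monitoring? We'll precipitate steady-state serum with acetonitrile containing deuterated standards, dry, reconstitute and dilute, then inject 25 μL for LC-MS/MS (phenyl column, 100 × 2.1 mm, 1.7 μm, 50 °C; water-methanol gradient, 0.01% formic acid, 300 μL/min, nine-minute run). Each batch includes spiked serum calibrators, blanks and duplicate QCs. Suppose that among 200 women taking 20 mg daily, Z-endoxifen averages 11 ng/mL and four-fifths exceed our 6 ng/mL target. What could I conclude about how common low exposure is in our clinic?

I am asking myself what could make this estimate wrong while the calibrators, blanks and QCs all pass. The best candidate is the separation. Patient serum contains less active isomers of endoxifen, especially the 4′-hydroxy form, which share its mass and main fragment. Serum spiked only with Z-endoxifen would never reveal their coelution, and the deuterated standard would not correct it. Low exposure would then look rarer than it is.

How likely is that here? Nine minutes on a 100 mm, 1.7 μm phenyl column allows roughly a dozen column volumes, and methanol favours the aromatic interactions that distinguish positional isomers. That is a reasonable setup for separating them. The numbers help too. The 4′ isomer typically circulates at several ng/mL and does not fall in poor CYP2D6 metabolizers. If it were being counted, I would expect a mean in roughly the mid to high teens and very few women below 6 ng/mL. A mean of 11 ng/mL, about 29 nM, with a fifth below target is what I would expect from selective measurement at this dose. Substantial inflation looks unlikely, and a single injection of mixed isomers would document the resolution.

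The other thing the controls cannot see is whether each woman was really taking her tablets. Missed doses would produce truly low concentrations, though, so they would change the explanation without invalidating the count. Time since the last tablet matters little because the half-lives are long.

I would conclude that about 20% of these women, 40 of 200, are below your target, with a 95% confidence interval of roughly 15 to 26%. Low exposure is therefore fairly common in your clinic. The result does not identify its cause or show that treatment will fail, so I would repeat borderline measurements and review parent tamoxifen levels, adherence, CYP2D6 inhibitors and genotype in those who are low.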